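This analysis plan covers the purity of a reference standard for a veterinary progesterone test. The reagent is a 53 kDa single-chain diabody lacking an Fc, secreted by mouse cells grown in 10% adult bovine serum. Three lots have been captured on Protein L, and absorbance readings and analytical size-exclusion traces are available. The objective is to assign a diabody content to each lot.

Integrating the monomer peak is the customary approach, but it may overstate content. Protein L can carry over bovine IgG, albumin–product complexes and roughly 50 kDa kappa chains that coelute with monomer. Evidence outside plasma is thin, so we will first test each eluate by bovine IgG ELISA. Positive lots will pass over Protein G, which retains IgG, and we will keep the flow-through and remeasure IgG and diabody. Content will be assigned only after albumin immunoassays and silver-stained gels, reduced and nonreduced, have assessed the other two contaminants.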